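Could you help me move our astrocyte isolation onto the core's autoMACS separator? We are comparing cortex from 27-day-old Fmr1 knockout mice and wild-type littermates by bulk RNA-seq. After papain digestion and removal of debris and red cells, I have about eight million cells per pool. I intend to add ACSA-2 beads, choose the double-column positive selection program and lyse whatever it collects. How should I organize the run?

Book two separations per sample, and use the first to remove O4-positive cells. In cortex of this age, direct selection may deliver only around 60% astrocytes, with oligodendroglia making up most of the remainder. Some probably display ATP1B2, the target of ACSA-2. The instrument retains any cell carrying enough beads, so neither automation nor its second column is likely to help.

Work in chilled PBS with 0.5% BSA, incubate at 2–8°C and centrifuge for 10 minutes at 300 × g. Confirm volumes and programs against the bead datasheets.

1. Give the cleaned suspension 10 minutes in Fc block.
2. Incubate for 15 minutes with the recommended dose of anti-O4 beads. Wash, centrifuge and take up in 500 µL.
3. Run a depletion program and **save the negative fraction**, which holds your astrocytes. ACSA-2 beads must stay out until this is finished, or you will discard astrocytes too.
4. Rinse the instrument. Pellet the saved cells and incubate for 15 minutes with 10 µL ACSA-2 beads in a final 100 µL.
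5. Wash, centrifuge, take up in 500 µL and run your double-column program.
6. Keep a little of the positive fraction for cytometry, then pellet and lyse the rest.

Plan on roughly 85% astrocytes. That estimate has little replication behind it, so first process one suspension with and without depletion on your machine. Compare yield and staining for ACSA-2, O4 and viability. If O4-positive cells remain well above 5–10% of live singlets, adjust the bead dose or deplete again.

Record that fraction for both genotypes, since uneven contamination could pass for an effect of the knockout. Some oligodendroglia will remain, and anti-O4 beads leave microglia untouched. Before assigning a myelin or microglial hit to astrocytes, locate the transcript by in situ hybridization.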